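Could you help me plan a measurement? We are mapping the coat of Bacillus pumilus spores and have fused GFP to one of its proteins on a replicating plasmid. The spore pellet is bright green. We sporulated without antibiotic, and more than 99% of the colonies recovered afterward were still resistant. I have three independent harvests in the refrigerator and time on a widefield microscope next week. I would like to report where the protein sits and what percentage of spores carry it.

Use your harvests for a first look at location, but build a single-copy chromosomal fusion for the percentage. Plasmid strains can leave many spores dark even at your level of retention. Resistance shows that a viable spore carried the marker, whereas fluorescence also requires expression in the mother cell, maturation, assembly and lasting attachment.

Integrate the fusion at a neutral locus, such as the amylase gene, with its native promoter and ribosome binding site. Expect dimmer spores, but more consistent labeling, plausibly above 90%.

For each independent harvest, choose a few hundred spores in brightfield before looking at fluorescence, then score them against untagged spores. Calculate p = fluorescent spores / n, where n is the number scored, with standard error sqrt(p(1 − p)/n). Describe locations among the labeled spores separately, and confirm them in the integrant, since extra copies sometimes broaden a pattern.

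This expectation comes from exosporium proteins in one species, and the cause is unknown. Score both strains to learn how large the gap is for your coat protein.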